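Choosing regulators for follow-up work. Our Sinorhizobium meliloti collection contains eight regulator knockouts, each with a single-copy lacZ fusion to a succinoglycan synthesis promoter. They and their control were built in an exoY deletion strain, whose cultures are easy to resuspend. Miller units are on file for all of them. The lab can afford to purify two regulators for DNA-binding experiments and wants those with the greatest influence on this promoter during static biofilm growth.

1. Rebuild the control and knockouts with exoY intact before ranking them. A shared polysaccharide deletion cancels only if it does not interact with the regulator mutation. Otherwise a negligible effect can look twofold, enough to reorder the shortlist.
2. Grow both sets together under the static biofilm conditions, because shaking may change the effects.
3. Disperse attached and floating cells together, and read OD600 from the assayed suspension. Check stubborn clumps against total protein, since undercounted biomass inflates activity.
4. Calculate Miller units = 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600), which corrects for debris.
5. Choose proteins using the intact mutant/wild-type ratios, their confidence intervals and the absolute differences. These describe cells that actually make matrix.
6. For each regulator, test the regulator-by-exoY interaction by two-way ANOVA on log activity. Keep the exoY strains for routine work only where the ratios agree within a narrow interval. Evidence for this distortion comes from one regulator and promoter in another species, so it may be absent here.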